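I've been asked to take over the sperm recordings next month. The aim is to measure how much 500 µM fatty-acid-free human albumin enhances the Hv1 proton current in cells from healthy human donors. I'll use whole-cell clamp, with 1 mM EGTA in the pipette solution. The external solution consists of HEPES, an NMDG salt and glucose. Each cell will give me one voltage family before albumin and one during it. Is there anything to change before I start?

The EGTA is on the inside of the membrane, and that settles my only concern about these solutions. Metal chelators cause trouble from the bath. In HEK293T cells expressing human Hv1, 1 mM external EGTA pulls activation some 40 mV negative and obscures albumin's effect. In human sperm, 1 mM external EDTA moves it only about 10 mV negative, and albumin still acts, though more weakly.

My external solution contains neither compound, and sperm respond to albumin with EGTA in the pipette. The straightforward paired measurement is therefore the right one.

I'll wait for a steady baseline, record the voltage family, apply albumin at the same external pH and record again. Dividing each current by its driving force, the step voltage minus the reversal potential, will give me conductance. Boltzmann fits will then give two half-activation voltages per cell. I'll report their difference alongside the change in current at a fixed voltage, summarized by donor. I'm making up both solutions as written and booking the rig.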